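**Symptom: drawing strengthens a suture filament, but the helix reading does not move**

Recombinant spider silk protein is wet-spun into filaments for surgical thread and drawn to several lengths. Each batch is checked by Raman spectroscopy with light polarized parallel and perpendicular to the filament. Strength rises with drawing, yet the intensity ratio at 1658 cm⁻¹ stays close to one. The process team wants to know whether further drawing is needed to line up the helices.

**Explanation.** They may be lined up already. Axial α-helices favor the parallel spectrum at 1658 cm⁻¹, and axial 3₁-helices favor the perpendicular one about equally. If drawing aligns both, the ratio can stay at one throughout.

**Action.** Before changing the process, extend the analysis to 1150–1750 cm⁻¹. Fit each pair of spectra with common peak positions, widths and shapes, without rescaling either. From the heights at 1266, 1241 and 1416 cm⁻¹, calculate P = (I∥ − I⊥)/(I∥ + I⊥), taking errors from replicate filaments and repeated fits.

- If 1266 and 1416 cm⁻¹ are clearly polarized, the helices are oriented, and both forms are probably present.
- If all three bands join amide I in sitting tightly around zero, random orientation is a fair reading.
- If only 1241 cm⁻¹ responds, the helices have not been shown to align, since drawn β-sheets contribute there too.

This effect is not established for silks in general, so corroborate any orientation with polarized infrared near 1265 cm⁻¹. Do not convert P into a percentage of aligned helices.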